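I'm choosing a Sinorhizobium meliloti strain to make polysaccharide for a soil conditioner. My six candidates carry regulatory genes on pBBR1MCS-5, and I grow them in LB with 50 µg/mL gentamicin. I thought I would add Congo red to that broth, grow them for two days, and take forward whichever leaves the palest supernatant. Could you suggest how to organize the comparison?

Change the broth first, because gentamicin can pull Congo red out of solution. A pale supernatant might then reflect precipitation and send the wrong candidate forward. Strains may influence that precipitation differently, so subtracting a shared blank is unreliable.

Grow your starters under selection, pellet them, and resuspend in antibiotic-free medium. Inoculate at equal densities into dye broth without gentamicin, and leave it out of all controls too.

The evidence is a qualitative observation in LB. To check your own broth, incubate it uninoculated with dye, with and without gentamicin, then spin and compare.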